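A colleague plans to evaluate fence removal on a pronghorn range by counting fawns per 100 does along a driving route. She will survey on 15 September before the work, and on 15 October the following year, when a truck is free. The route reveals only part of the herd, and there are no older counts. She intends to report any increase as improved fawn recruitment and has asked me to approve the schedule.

The natural first move is to compare the two ratios directly, reasoning that another month of fawn deaths can only understate a gain. That reasoning is unsafe for partial counts. Newfoundland woodland caribou bear no autumn calves either, yet during population growth their later surveys yield around 10 more calves per 100 cows per month on average. During their later decline, date makes little difference.

It would be a stretch to assign that figure to pronghorn, but she cannot assume zero either. With no records for estimating her own slope, she can explore two trial values, letting 60 days add 3 or about 20 fawns per 100 does. Multiplying by 30/60 gives 1.5 and about 10. She would subtract each from the apparent gain and then allow for sampling error in both counts. An increase of 8, say, would remain unestablished.

Borrowing a truck is cheaper than an ambiguous result. I will approve the plan once the second drive is moved to 15 September.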